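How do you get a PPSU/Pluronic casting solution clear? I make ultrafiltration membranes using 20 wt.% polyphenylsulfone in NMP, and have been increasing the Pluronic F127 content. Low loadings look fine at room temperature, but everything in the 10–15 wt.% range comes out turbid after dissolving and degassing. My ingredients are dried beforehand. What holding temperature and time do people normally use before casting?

**Best answer:** The turbidity appears when you cross the miscibility limit, which is about 10 wt.% F127 at your PPSU content and 25 °C. This system demixes as it gets hotter, and extra F127 lowers the temperature at which that begins. Your richer mixtures are two-phase from 20 °C up to NMP's boiling point, so the customary hold at 40–60 °C cannot clear them.

Use a freezer suitable for solvents. Once all heating is over, cool the flask, gently stir any layers together, seal it and take it to about −16 °C. It may gel, which is no reason to discard it. Stand it on the bench, still closed, until it reaches 20–25 °C. When it is transparent and pours without lumps, cast promptly using unheated tools. You are relying on the slow return of demixing, and warming could undo that metastable state.

Neither the chilling time nor the shelf life is well established. Begin with one night, go longer if haze survives, and watch a spare vial to learn how soon it clouds.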